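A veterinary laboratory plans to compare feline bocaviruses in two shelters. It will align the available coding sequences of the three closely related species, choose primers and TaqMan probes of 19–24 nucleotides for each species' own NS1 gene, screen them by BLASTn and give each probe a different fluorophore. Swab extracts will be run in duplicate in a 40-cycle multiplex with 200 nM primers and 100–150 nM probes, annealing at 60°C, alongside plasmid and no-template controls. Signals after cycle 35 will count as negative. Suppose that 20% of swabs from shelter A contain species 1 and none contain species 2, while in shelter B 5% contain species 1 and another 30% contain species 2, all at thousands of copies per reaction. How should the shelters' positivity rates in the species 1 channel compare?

If your comparison came out wrong with every control passing, the first suspect would be species 2 registering in the species 1 channel. A matching plasmid shows that an assay detects its target, and a blank shows that the reagents are clean, but neither alone tests discrimination. Complete cross-detection would give 20% in shelter A and 35% in shelter B, reversing your conclusion.

For that to happen, though, the species 1 probe must bind and be cleaved on a product copied from species 2. At thousands of copies, true signals should appear at roughly cycles 26 to 30, so the cutoff alone wouldn't exclude a cross-reaction delayed by only a few cycles. Your real protection is sequence divergence. Separate bocavirus species generally differ by about 15% or more in their NS1 proteins, leaving plenty of sites where a 19–24 base oligonucleotide carries several mismatches. You are choosing species-specific sites from an alignment, so both primers and the probe should discriminate at 60°C. Even if the species 2 primers copy the corresponding region, a probe with several mismatches should remain dark. Cross-detection is therefore unlikely, and recognition of unrelated cat viruses after BLASTn screening is less likely still.

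The other blind spot is a local species 1 variant that mismatches your oligonucleotides while the plasmid works perfectly. It would need to lose roughly five or more cycles, or most of its probe signal, to be missed. Most single mismatches won't do that, and choosing sites conserved within the species reduces the chance further.

You should see about 20% positivity in shelter A and 5% in shelter B in the species 1 channel, a roughly fourfold difference. Shelter B's other 30% should appear in the species 2 channel. Running each plasmid separately in the full multiplex and reading all channels would readily confirm that separation.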